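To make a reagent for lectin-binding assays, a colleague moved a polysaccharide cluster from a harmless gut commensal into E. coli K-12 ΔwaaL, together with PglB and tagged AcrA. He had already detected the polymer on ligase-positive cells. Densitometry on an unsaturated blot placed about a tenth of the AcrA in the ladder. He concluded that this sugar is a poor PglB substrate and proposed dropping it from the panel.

That verdict is premature, because the host has not been ruled out. Although K-12 produces no O-antigen, its leftover cluster can depress transfer of a foreign glycan. With conversion this low, he should try deleting wbbH through wbbL, provided his pathway needs none of them, while retaining wecA. He should then induce both hosts identically and compare the ladder's share of total AcrA and purified sugar per litre. The benefit is unproven for PglB, which can work well with these genes present. If nothing improves, he should check PglB expression and glycan supply.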